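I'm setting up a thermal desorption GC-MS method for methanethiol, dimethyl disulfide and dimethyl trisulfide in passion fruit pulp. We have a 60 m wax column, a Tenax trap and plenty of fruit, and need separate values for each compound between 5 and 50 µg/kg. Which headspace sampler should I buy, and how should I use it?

One of your targets converts readily into the others, so ask what a sampler might do to it besides holding it. Any treatment can act on more than you intend, depleting one form and supplying related ones. Synthetic chemists meet this when hydrochloric acid, added to remove a protecting group, also swaps a sensitive ring's bromine for chlorine, probably by reversing the bromination.

Your vulnerable compound is methanethiol. If it oxidises during collection, the pulp will seem poorer in thiol and richer in polysulfides than it is.

So don't shop by coating alone. Probes with steel cores can fail to detect methanethiol even when they contain carbon, and may boost polysulfide peaks, though oxidation on steel remains a hypothesis. Get thin-film SPME devices and glass-jacketed PDMS stir bars. Suspend one of each over 3 g of unstirred pulp with internal standard in a sealed 20 mL vial. Allow 150 minutes at 40 °C, then desorb them together at 240 °C. Findings elsewhere are mixed, so verify that 10 µg/kg of methanethiol, spiked alone, raises only its own peak.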